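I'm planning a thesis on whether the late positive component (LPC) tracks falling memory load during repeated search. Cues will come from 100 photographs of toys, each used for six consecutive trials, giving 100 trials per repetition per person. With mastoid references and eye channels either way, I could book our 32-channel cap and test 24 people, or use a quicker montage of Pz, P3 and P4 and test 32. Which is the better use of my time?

Best answer: People will ask whether you have enough trials, but 100 per repetition is ample for a slow component.

The real gamble is recording only where you expect the signal to be. That works once a response has been characterised for your kind of stimulus. Otherwise you may catch the edge of a different response, having left out the very measurements that could identify it.

The parietal LPC that falls with repetition is found with simple shapes. With photographs of objects, the same window can contain a frontocentral negative slow wave, which gets smaller as the cue repeats. This rests on little evidence and has no established explanation, but it matters for your toys. Three parietal electrodes could miss the change, or pick up a rising voltage that you would write up as increasing memory load.

Book the full cap, and let sign and scalp distribution decide the component's name. Before testing anything, average over repetitions, draw separate traces for Fz, Cz and Pz, and map 475–700 ms. Keep the term LPC if you see a centroparietal positivity. For a sustained frontocentral negativity, use signed mean voltage at Cz, avoiding positive peaks and rectified area, and treat an upward shift as shrinkage. Keep the N2 (200–250 ms) and N400 (350–450 ms) out of that average and score each separately, since both also tend to be most negative on a toy's first appearance.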